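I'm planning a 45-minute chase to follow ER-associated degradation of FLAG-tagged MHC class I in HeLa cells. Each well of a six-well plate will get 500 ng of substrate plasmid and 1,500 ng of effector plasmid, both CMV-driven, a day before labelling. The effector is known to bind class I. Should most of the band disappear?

You're strongly expressing a target while leaving the systems that handle it at their natural level, and that tends to conceal regulation. Bacterial sensors show the pattern: too much of the activator BjaR turns a reporter on without inducer, shrinking the response.

Your surplus protein is class I, and the response at risk is its removal. Much of the band may remain, wrongly suggesting that the effector binds without causing degradation.

CMV-driven substrate probably saturates the cell's own degradation factors, which extra effector cannot replace. Switch class I to the weaker SFFV U3 promoter and test 50 to 500 ng per well, keeping total DNA equal. Settle on the lowest level you can measure reliably before revisiting the effector dose.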